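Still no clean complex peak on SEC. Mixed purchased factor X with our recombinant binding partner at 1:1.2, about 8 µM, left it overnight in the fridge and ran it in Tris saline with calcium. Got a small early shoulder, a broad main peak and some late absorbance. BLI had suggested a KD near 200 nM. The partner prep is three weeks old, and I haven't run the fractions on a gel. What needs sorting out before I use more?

Find out whether both proteins survived the night. Run the shoulder, main peak and late fractions on reducing and nonreducing SDS-PAGE beside both stocks and any leftover mixture, using silver stain if they are dilute. With a 200 nM KD, about 90% of the factor X should have been bound at loading, so adding more is unlikely to be the answer.

I'd consider these causes in order:

1. The partner may have been cleaved during incubation. Plasma-derived factor X can carry traces of Xa or other proteases, and fragments would explain the broad peak and late absorbance. Look for new bands absent from both stocks, remembering that reduced factor X normally gives two chains. If you find them, treat the factor X with the irreversible Xa inhibitor GGACK at 125 µM for 30 minutes on ice, and dialyze or desalt before mixing. If cleavage persists, try the broader inhibitor AEBSF at 1 mM for 30 to 60 minutes at room temperature.

2. The partner may have deteriorated in storage. Fragments in its stock, or an early shoulder when it runs alone on SEC, would point to this. Repurify the monomer or make a fresh prep, then freeze aliquots.

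3. The complex may be dissociating on the column. This gives intact proteins trailing across fractions, and is likely if your BLI signal decayed within a few minutes. Load 20 to 30 µM on a small analytical column, or include about 1 µM partner in the running buffer.

Late fractions with no bands may contain small peptides or simply benzamidine from the factor X formulation, so check the datasheet.

Before another full run, incubate a few micrograms of partner alone, with factor X, and with inhibited factor X, and compare them on a gel after 30 minutes and overnight. Then use the best condition with 2 to 5 mM calcium throughout, mixing for only 30 minutes and spinning before injection. Run each protein alone for comparison. If intact proteins still separate, mild crosslinking can show whether the complex forms.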